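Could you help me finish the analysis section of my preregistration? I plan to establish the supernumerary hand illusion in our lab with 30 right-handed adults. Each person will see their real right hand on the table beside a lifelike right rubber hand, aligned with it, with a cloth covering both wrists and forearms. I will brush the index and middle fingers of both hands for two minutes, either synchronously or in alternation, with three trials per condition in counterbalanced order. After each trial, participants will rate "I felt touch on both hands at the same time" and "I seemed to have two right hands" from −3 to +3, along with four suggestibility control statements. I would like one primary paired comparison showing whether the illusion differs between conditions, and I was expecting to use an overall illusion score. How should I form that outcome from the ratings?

Feeling touch on both hands and seeming to have two right hands are two aspects of the illusion. Before combining them, I would ask whether either is likely to stay high in your comparison condition, since an unchanged item would weaken the overall difference.

Your comparison is alternating brushing, which gives people little reason either to feel a single touch in two places or to treat the rubber hand as their own. Both items should be lower there. Separate outcomes would matter more if you kept synchrony and swapped in a left rubber hand, because duplicated touch might survive while ownership fell. With a matching right hand in every trial, that issue does not arise.

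I would write that the primary outcome is the mean of the two illusion items, averaged over the three trials within each condition, and that synchronous and alternating scores will be compared with a paired t test across the 30 participants. Report the mean difference and confidence interval, with the suggestibility ratings presented separately. The overall score you expected to use suits this design.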